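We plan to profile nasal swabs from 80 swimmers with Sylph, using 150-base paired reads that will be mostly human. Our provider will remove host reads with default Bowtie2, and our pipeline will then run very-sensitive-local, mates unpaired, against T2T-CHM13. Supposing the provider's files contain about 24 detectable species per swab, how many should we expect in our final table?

Between those files and your table sits a second filter with a looser definition of a match. Wherever items are counted by whether they clear a detection limit, discarding a little evidence can erase many marginal entries while leaving the bulk intact.

Your marginal entries are rare species. Short local matches probably remove some of their reads, or remove human reads that were supporting false calls. Either would lower the count, and you might blame swimming.

Plan for about eight species. The size can't be deduced, but this second pass can cut nasal Sylph richness by roughly two-thirds, even in cleaned reads whose overall composition barely moves. Neither eight nor 24 is established as correct. Filter the same input against T2T-CHM13 with default end-to-end settings and with yours, profile both identically, and report both counts, giving each swab's loss as 1 − (sensitive count / default count).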